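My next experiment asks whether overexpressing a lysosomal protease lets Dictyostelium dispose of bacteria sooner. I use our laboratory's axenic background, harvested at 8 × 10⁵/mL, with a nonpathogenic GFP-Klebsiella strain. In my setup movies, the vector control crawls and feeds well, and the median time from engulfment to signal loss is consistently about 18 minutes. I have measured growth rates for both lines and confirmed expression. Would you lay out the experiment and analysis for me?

Your present culture conditions are suitable, so go straight to the comparison. Acceleration is hard to see when controls destroy their prey within 3–5 minutes, as sparse Dictyostelium can, and growing them denser is then a way to lengthen the baseline. Yours already take about 18 minutes. That spans 36 frames at half-minute intervals and gives the protease ample room to show an effect.

1. Aim both lines at your normal 8 × 10⁵/mL. Calculate each inoculum as 8 × 10⁵ / 2^(t/d), using the hours until harvest for t and that line's doubling time for d. Confirm that the final counts agree, as a denser control could flatter the overexpressor.

2. Prepare washed amoebae and bacteria in phosphate buffer, pH 6, supplemented with 100 mM sorbitol. Once the bacteria lie on the glass, introduce approximately one amoeba to three bacteria.

3. Collect a two-hour movie with a stack every 30 seconds. Five sections separated by 3 µm will let you tell a vanished signal from one that has moved vertically.

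4. Schedule about eight independent repeats, with both lines present each time, and score some 30 ingested bacteria per line per repeat.

5. Generate a Kaplan–Meier curve for each line in each repeat, starting every bacterium's clock at its engulfment. Censor those still visible at the end of tracking.

6. Measure the areas beneath the curves over the first 75 minutes. Relative destruction capacity is 100 × vector area / overexpressor area. Summarize it with a confidence interval, using the number of repeats as your sample size.

7. Check that the control median stays near its usual value, that line differences are unrelated to harvest density, and that both lines have similar rates of phagocytosis and macropinocytosis.

If those checks hold and capacity is reliably above 100, conclude that the overexpressor destroys these bacteria faster under the conditions you used.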